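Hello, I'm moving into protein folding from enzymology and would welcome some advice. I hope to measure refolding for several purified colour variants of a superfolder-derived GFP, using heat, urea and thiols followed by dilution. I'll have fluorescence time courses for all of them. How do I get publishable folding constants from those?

Pair every variant with an aliquot denatured with 5 mM dithionite. Its reduced chromophore reoxidises in aerated buffer, and a one-exponential fit gives that variant's maturation rate. You need this because your proteins, under those conditions, recover typically 10–20% of their signal at that rate, so calling everything folding probably misnames the tail. Fit the ordinary curves with free rates and compare the slowest. Where it differs, check drift and aggregation and proceed normally. Where it matches and stands alone, publish it as probable maturation, with the faster rates as your folding constants.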